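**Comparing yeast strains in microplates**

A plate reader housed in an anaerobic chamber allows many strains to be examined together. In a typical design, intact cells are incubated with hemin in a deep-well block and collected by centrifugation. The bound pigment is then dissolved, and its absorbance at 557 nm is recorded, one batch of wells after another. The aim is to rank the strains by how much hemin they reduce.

A hurried ranking can favor whichever wells waited longest. Standard 40% pyridine reagent makes the ferrous signal grow when it contacts yeast, probably through lysis, whereas 10–20% gives fairly stable readings even in alkali. Therefore, wash each pellet anaerobically with 10% pyridine in 0.2 M NaOH for 1–2 minutes and centrifuge immediately. Transfer the supernatant, and only then raise its pyridine to 20%. Divide corrected absorbance before dithionite by that afterward to obtain the fraction reduced. Evidence for these concentrations is limited, so reread the sealed wells to check for drift.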